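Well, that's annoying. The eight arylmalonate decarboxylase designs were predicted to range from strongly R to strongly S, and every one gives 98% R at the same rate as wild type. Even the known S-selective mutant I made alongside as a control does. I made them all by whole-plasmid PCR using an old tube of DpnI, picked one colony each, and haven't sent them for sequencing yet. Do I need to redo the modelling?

No, leave the modelling alone for now. You are almost certainly assaying wild type, since even the known S-selective control behaves exactly like it. The likeliest cause is that the old DpnI left template intact, and that transforms far better than nicked PCR product.

Send the control and two or three designs for sequencing today. Meanwhile, incubate about 200 ng of template with the old DpnI for an hour and run it beside untreated plasmid. Active enzyme will cut it into small fragments.

For the remake, use 1 to 10 ng of template from a dam-positive strain such as DH5α per 50 µL PCR. Check for a full-length band, because a failed PCR also leaves only parental colonies. If there is none, try an annealing gradient with 3% DMSO, or partially overlapping primers. Digest with 1 µL of fresh DpnI for one to two hours at 37 °C, and transform alongside an identically treated reaction without polymerase, which should give almost no colonies. Sequence two or three clones per variant before expressing them.

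If the mutations turn out to be present, look for wild type getting in later, through a mixed-up expression stock or reused nickel resin. Once the control gives S product, the eight designs will be a fair test of your model.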